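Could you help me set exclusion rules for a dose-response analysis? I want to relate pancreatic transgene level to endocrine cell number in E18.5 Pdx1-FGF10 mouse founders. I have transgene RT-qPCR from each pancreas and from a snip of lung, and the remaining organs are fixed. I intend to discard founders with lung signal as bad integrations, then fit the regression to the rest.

Keep those founders, because lung is an expected expression site for this construct. The lung bud has weak, passing Pdx1 activity, and FGF10 seems to hold the expressing cells in their early state. Visible malformation is likely in roughly half of founders, although transcript detection may run at a different rate. Your rule would discard valid animals and could bias the range of doses. It would also pass some affected ones, since a snip can miss the only abnormal lobe.

1. Retrieve all the fixed lungs and label the five lobes individually. Note enlargement and widely spaced terminal branches.
2. Run transgene-specific in situ hybridization at several levels through each lobe, with nontransgenic littermates as negatives.
3. Call a founder lung-positive if any lobe expresses the transgene. Recurrence across independent founders points to the construct itself.
4. Fit endocrine cell number against pancreatic transgene level using all founders, then check whether adding lung status changes the slope.

Report the lung findings with the regression, and avoid describing the model as pancreas-restricted.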